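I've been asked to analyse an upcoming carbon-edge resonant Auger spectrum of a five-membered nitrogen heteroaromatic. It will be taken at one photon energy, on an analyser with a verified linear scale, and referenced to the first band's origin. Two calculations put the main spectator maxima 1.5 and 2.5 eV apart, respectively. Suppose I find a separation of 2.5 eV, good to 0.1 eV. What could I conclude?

My reference is a single vibrational line, and I'd be trusting it to stand out under resonant excitation. It might not, since nuclear motion before decay reshapes the envelope. If I picked an excited level, every kinetic energy would be too high, perhaps by a few tenths of an eV. For absolute positions I'd want the band that changes least.

But that mistake can only affect a conclusion that depends on the axis offset. Both maxima are in the same spectrum and receive the same correction, which cancels when I subtract. Even a misassigned origin leaves the gap untouched.

I'll calibrate as planned and report the separation. A value of 2.5 eV would agree with the second calculation and contradict the first.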